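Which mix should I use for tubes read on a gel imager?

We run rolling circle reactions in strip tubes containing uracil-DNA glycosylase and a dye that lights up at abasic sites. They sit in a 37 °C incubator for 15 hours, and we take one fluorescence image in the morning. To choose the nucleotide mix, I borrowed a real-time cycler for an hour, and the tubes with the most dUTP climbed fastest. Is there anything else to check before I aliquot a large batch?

In these reactions, the brightness ranking of dUTP fractions reverses with time. High fractions lead for roughly 100 minutes, but those below about 2% end up brighter. Your cycler saw only the early phase, whereas your imager sees only the late one, so you could be choosing 25 times too much dUTP or more. Do the following before aliquoting.

1. Make 15 hours the time at which you judge every mix. This matters most. Your provisional choice should be about 1% for f = dUTP/(dUTP + dTTP).

2. Prepare tubes at 0, 0.5, 1, 2, 10 and 100%, holding dUTP plus dTTP constant. A starting recipe is 1 mM for that sum, 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.

3. Compare possible sites with available dye. Sites amount to about f times the dUTP plus dTTP consumed. If the entire 1 mM is used, they outnumber 50 µM dye above 5%. This is only bookkeeping and does not locate the optimum.

4. Follow all 15 hours, either on the cycler or by imaging at intervals with a fixed, unsaturated exposure. Subtract the 0% tube and rank the mixes using the final image. Close agreement among early replicates says nothing about later crossings.

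5. Look for low fractions that keep climbing while high ones level off. If 0.5% wins, extend the series downward. Then replicate the winner and its neighbors.

The likely explanation is that crowded labels quench one another and loosen the duplex in which they shine best. That is unproven, and dye depletion or poorer synthesis may contribute. The evidence also covers just one template and dye, so let your own tubes tell you the crossing time and the gain. Titrate again if you change the template, enzyme, dye or nucleotide concentration, and do not transfer the low fraction to short primer extensions or brief nick translations.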